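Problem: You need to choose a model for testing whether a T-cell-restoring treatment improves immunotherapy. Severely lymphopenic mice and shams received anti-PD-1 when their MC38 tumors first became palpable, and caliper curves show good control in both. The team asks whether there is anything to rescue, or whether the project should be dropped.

Likely cause: Residual T cells can handle tiny tumors, concealing the deficit you hope to repair.

Remedy: Establish a host difference before testing rescue. Responses of larger MC38 tumors vary between laboratories, so pilot anti-PD-1 versus isotype in both hosts across sizes, including 100–200 mm³. If even shams fail against advanced tumors, give every arm 12 Gy locally and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³, two days before starting antibody. This can restore benefit in shams alone. Evidence is limited, so verify that gap before adding your restorative treatment.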